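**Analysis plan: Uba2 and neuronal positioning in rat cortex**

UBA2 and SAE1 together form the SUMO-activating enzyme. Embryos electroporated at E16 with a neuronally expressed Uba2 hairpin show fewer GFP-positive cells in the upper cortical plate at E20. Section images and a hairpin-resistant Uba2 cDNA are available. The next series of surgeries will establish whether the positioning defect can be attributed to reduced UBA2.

**Rationale.** Resistant UBA2 alone could fail despite a specific knockdown, because endogenous SAE1 may be insufficient to partner it. The principal rescue will therefore supply both subunits. This precaution rests on limited evidence from another complex, so we will also compare soluble and total UBA2 with and without SAE1.

**Groups.** Knockdown embryos will receive empty vector, resistant UBA2, SAE1, or both. Non-targeting embryos will receive empty vector, SAE1, or both, providing the baseline and overexpression checks. All cDNAs will share a neuronal promoter. A pilot with SAE1 present will seek the lowest fully rescuing UBA2 dose.

**Outcome.** For each embryo, we will divide GFP-positive cells in the upper cortical plate by all GFP-positive cells at E20, since delays may resolve after birth. Each rescue group will be compared with knockdown and baseline.

**Interpretation.** Recovery with the pair but neither single subunit will support a specific, partner-dependent defect, to be corroborated by Sae1 knockdown. Failure of UBA2 alone will not be classified as an off-target result. If the pair also fails, specificity will remain unresolved.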